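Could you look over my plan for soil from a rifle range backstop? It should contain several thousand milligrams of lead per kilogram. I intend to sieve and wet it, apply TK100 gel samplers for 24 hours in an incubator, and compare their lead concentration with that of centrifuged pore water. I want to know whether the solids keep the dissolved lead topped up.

Switch to Chelex samplers, then divide their concentration by the pore water value as planned. On soil this polluted, TK100 returns around three to ten times as much lead and can make limited resupply look strong. It probably frees lead by acidifying the soil, though procedural or run differences may add to the gap. Should you run both, calibrate them in a stirred, pH-buffered solution of known lead content before faulting TK100. Save your TK100 for strontium or joint strontium and lead isotope measurements, and use Chelex as the first choice for the backstop.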